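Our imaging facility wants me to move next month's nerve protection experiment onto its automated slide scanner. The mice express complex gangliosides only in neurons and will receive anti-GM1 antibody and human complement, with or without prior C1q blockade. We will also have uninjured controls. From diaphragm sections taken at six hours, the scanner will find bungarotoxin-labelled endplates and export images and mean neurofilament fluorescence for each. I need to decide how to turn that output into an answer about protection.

A quick comparison of the exported means could make a working blocker look useless. In these mice, neurofilament often fragments by six hours while remaining stained over the endplate. Signal software can miss the protection that scoring by eye detects. Probably the fragments are bright enough to read as intact, but uneven staining, thresholds or small groups could be concealing a real loss.

That is known for one software method on diaphragm sections. I should expect the risk with our scanner too, and make sure its images resolve individual branches. My plan is as follows.

1. I will write the criteria before comparing groups, since visual judgement is subjective. Normal means distinct, continuous branches. Abnormal means fragmented or absent staining.
2. I will select endplates on bungarotoxin alone. At least 100 per mouse is practical, though not a proven optimum.
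3. I will score coded images and call every fragmented terminal abnormal, however bright. This is the step that matters most.
4. I will calculate 100 × normal ÷ total for each mouse and compare groups with mice as replicates.
5. I will confirm similar antibody exposure and set the scores beside complement deposition and breathing. If those indicate injury while fluorescence is unchanged, I must look at shape before calling axons intact.

Before trusting the scanner's numbers, I will stain and image injured and uninjured muscle together without saturation. I will classify terminals blind as normal, fragmented or absent, then run the software on those same terminals. Frequent fragmentation in uninjured muscle means fixing my preparation or criteria first. If many fragmented terminals read as normal, I stay with shape. If both damaged classes separate clearly from normal, I can keep the software. This tells me whether it misses damage, without telling me why.

Unless it passes, my primary outcome will be the percentage of normal terminals per mouse.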